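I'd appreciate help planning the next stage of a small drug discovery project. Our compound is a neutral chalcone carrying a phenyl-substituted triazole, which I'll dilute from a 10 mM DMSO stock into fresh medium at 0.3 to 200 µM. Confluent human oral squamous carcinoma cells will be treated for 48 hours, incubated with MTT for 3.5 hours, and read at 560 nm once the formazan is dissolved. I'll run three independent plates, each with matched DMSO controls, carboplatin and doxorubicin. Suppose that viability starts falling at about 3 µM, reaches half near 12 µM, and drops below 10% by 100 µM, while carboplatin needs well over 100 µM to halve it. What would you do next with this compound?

A graded curve with an IC50 near 12 µM, reproduced on three plates, would be a respectable early hit. Solvent is worth a moment's thought, because your stock gives 2% DMSO at 200 µM and 1% at 100 µM. At the midpoint, however, it is only 0.12%, which these cells should tolerate, and you have matched controls. Likewise, a flat, lipophilic chalcone may precipitate at the highest doses, but that would mainly affect the tail of a curve that has already fallen. Neither is a reason to discount the activity.

The result would make your compound roughly tenfold or more potent than carboplatin in this assay. That is encouraging, although carboplatin is slow acting and usually weak over 48 hours, so doxorubicin is the tougher benchmark. Because the cultures start confluent, a signal below 10% suggests substantial cell injury or death, beyond a simple halt in division.

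What the curve cannot tell you is whether the compound prefers cancer cells. Chalcones carry an enone that can react with cellular thiols, and some are similarly toxic to normal cells. That distinction decides whether mechanistic work is worth the effort.

I would therefore take the compound forward into a selectivity experiment. Test normal oral keratinocytes or gingival fibroblasts alongside your line and one or two other oral carcinoma lines, keeping the exposure time, confluence and reference drugs the same. Concentrate the doses between about 1 and 100 µM, and divide the normal-cell IC50 by the cancer-cell IC50. A ratio of roughly three or more would justify annexin V, caspase and cell-cycle measurements at about 12 and 24 µM, followed by analogues to improve potency. A ratio near one would send you back to modifying the structure first. Your next step is to measure that selectivity window.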